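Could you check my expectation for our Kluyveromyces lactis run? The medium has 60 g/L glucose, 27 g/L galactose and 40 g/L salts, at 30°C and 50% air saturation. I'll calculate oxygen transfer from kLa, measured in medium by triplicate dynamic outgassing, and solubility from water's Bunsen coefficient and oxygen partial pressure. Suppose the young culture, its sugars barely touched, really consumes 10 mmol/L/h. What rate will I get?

You'll get roughly 13 to 14 mmol/L/h, about a third more than the true 10.

The trouble is using water's solubility. Could the difference be small enough to ignore? In a dilute medium it would be, but you have 87 g/L of sugar, almost all still present, plus 40 g/L of salts. As rough estimates, the sugars lower oxygen solubility by 12 to 15% and the salts by another 15 to 20%, depending on the ions. That leaves around 70 to 75% of water's value.

Does measuring kLa in the medium take care of that? No, because outgassing gives a rate constant from the relative approach to saturation. Your probe won't reveal it either, since it responds to partial pressure. At 50% air saturation, you calculate kLa × 0.5 × C*, so the error in C* carries straight through, and 10 divided by 0.70 to 0.75 gives 13 to 14.

Use a solubility corrected for both sugars and salts, or get the uptake rate directly from an inlet and off-gas oxygen balance.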